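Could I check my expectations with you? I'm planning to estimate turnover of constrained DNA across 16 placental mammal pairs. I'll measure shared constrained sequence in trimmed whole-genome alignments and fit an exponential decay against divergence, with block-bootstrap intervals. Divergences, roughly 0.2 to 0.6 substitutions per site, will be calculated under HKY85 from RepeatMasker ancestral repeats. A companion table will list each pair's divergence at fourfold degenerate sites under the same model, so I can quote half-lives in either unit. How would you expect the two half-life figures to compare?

I'd expect them to come out close. The shared sequence is the same in both fits, so changing the neutral standard essentially just rescales the horizontal axis. Could ancestral repeats evolve at a different enough rate to matter? They do differ from fourfold sites in base composition and CpG content, and some synonymous sites are under weak selection. But across placental mammals the two give similar genome-wide divergences, roughly within 10–20%, and you're using one model over a range where saturation is modest. A 10% difference in divergence would shift the half-life by only about 10%. So the figures should broadly agree, and either unit will support the same conclusion about turnover.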